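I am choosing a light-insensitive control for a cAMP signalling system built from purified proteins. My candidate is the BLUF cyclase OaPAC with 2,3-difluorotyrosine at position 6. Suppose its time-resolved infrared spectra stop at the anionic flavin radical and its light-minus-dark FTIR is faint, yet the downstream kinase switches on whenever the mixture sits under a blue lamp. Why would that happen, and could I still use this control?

Assay the cyclase alone at saturating ATP, in darkness and continuous blue light, beside wild type and a no-enzyme blank. This variant looks stalled in the infrared yet has near-wild-type catalytic efficiency under steady light in vitro.

The reason is unsettled. Light state too scarce to see after a flash may accumulate, molecules active in darkness may cancel out of the FTIR difference, or sample conditions may matter. Faint FTIR therefore cannot confirm inactivity.

Replace this control with one whose measured rate is unchanged by light while wild type responds.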